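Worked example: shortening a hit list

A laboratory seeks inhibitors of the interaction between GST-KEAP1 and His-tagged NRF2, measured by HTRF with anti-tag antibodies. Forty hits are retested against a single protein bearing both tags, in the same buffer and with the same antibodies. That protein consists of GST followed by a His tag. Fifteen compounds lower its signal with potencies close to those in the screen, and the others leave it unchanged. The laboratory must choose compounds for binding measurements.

Most workers would begin by discarding the fifteen, and here they would be right. Such a filter becomes unsafe when the dual-tagged protein includes one of the partners or a close relative, because real binders may then lower its signal. Hits in that situation must be held until a tag-only control is run. This laboratory's control already consists of tags alone and offers no KEAP1 or NRF2 to bind. Inhibition at comparable potency therefore indicates assay interference. Reject the fifteen, and take the remaining twenty-five into direct binding measurements with GST-free KEAP1.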